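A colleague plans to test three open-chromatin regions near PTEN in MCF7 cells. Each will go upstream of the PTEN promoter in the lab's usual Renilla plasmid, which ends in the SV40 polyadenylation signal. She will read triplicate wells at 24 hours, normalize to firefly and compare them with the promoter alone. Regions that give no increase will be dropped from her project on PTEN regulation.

This plan could discard a working enhancer. With the PTEN promoter in these cells, an enhancer can increase output from a weak proximal polyadenylation site while leaving SV40 output unchanged or lower. The strong SV40 site probably has little room for improved processing. Whether the enhancer acts on cleavage, elongation or termination remains open.

The essential revision is to test the promoter with and without each region using both endings. For the new constructs, she should remove the SV40 site completely and insert PTEN's proximal site with about 100 bp of surrounding sequence. After equimolar transfection, she should calculate each region's normalized fold change for each ending and divide proximal by SV40. Responsive combinations give roughly two to five. That would show that SV40 conceals an effect, although a claim about processing would require RNA work.

She should also perturb each region in the genome and measure PTEN isoforms and total mRNA, at rest and after 24 hours at pH 6.5, since resting cells can look normal. I would approve the project with these additions and drop no region before they are complete.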